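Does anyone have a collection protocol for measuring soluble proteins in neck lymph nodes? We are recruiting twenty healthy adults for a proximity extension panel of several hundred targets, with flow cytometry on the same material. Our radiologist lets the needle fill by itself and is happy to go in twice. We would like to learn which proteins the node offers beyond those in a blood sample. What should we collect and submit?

Submit the first flush from the second pass, alongside blood diluted in the same way. The initial pass is appealing because the node is untouched, but it tends to deliver less protein and profiles that agree less well between people. With microliters going into a milliliter, that shortfall can cost you more than a little blood does. The first puncture might loosen tissue and free some fluid, although that idea is untested.

1. Have the radiologist make both passes into one node, each with a fresh 23G needle.
2. Push four 1 mL portions of ice-cold PBS through each needle, collecting eight separate tubes.
3. Centrifuge them at 400 g for five minutes. Pool the pellets for cytometry and put the eight supernatants at −80°C. Keep them apart, because later flushes carry less protein.
4. Send the second pass's first supernatant. Write down how red it was, but never discard it on appearance alone.
5. Load a matching needle with the donor's finger-prick blood, flush with 1 mL of PBS, and treat it like an aspirate. Do this for at least some donors. You can also include 1:100 serum.
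6. With the same detection rule for all wells, tally the targets found in each aspirate and missing from its control. Expect a substantial number, though many will not be shared by everyone.
7. In the cytometry, look for enriched follicular helper T cells with few monocytes, MAIT cells, and Vδ2 T cells. That pattern argues against heavy blood contamination.

Your tally suggests enrichment, but cannot separate local secretion from lymph delivery or cell leakage.

Evidence for the pass preference is still sparse, and the size of the gain is uncertain. If possible, assay both first flushes from your earliest donors and compare the tally, overall protein abundance, and correlation across donors.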